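Dear colleague,

Sparse labelling is meant to light up a few neurons, using a dilute driver vector to switch on a fluorescent one. Yet a dilution suited to the hippocampus can leave infected cerebellar Purkinje cells dark, probably because they need more driver. A setting chosen for easy responders makes others look incapable. Now to your plan.

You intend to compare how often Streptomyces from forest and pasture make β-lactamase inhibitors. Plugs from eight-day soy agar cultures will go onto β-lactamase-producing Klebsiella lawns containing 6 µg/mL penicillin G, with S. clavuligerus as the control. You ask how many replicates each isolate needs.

Your penicillin dose, like that dilution, suits the easy case: a strong clavulanic acid producer. Weak producers are your Purkinje cells, probably because partly inhibited enzyme still protects the lawn from so little penicillin. You could undercount both soils, however many replicates agreed and however large the control zones were.

Before adding replicates, add doses, since activity missed at 6 µg/mL can be clear at 60. Test every isolate at 0, 6 and 60 µg/mL, checking that the highest dose leaves a confluent lawn. Count zones that require penicillin as candidates, and record isolates blank throughout as "not detected". Then replicate that whole set as your supplies allow.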